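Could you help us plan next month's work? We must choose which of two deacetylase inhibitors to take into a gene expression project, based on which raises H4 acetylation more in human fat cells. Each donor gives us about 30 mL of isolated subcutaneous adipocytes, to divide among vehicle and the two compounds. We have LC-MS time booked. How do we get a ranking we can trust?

Mature adipocytes contain very little besides lipid, so even whole-cell acid extracts are rich in histones. Going through nuclei brings large, uneven losses that could blur your ranking.

Break each aliquot open directly in 0.33 M sulfuric acid. Only then spin gently and pipette away the oil. Mix the remainder, solids included, for two hours at 4°C, ultracentrifuge (100,000 × g, one hour), and collect the soluble histones with 25% trichloroacetic acid.

Experience with this approach is limited, so verify recovery by blotting equivalent fractions of starting cells and extract. Then rank H4 acetylation against each donor's vehicle.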